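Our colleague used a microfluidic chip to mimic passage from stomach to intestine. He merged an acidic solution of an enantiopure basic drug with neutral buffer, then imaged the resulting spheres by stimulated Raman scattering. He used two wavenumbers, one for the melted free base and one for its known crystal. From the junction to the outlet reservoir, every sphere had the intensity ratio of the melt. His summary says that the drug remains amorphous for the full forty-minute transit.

This analysis gives each pixel only two possible identities. A second polymorph with a band at the melt position would be labelled amorphous all along the channel, and could preserve the spheres' shape as well. How often that happens is unknown, as the supporting evidence is slight. The following work would check it on this chip.

First, and above all, add a detector channel for second harmonic generation. The pulsed lasers already in use can usually excite it. An enantiopure crystal has no inversion centre and can double the light's frequency, while the interior of an amorphous sphere cannot. With a 1040 nm beam, look for a narrow line at 520 nm, and treat broad emission as fluorescence. Superimpose the signal on the Raman image to separate free base from any salt deposits, and vary the polarization to reveal unfavourably aligned crystals. Failing that, use crossed polarizers or diffraction, as he would have to for centrosymmetric crystals.

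Second, apply the test at the junction, midway, at the outlet and on the walls, both early and late in the run. Material stuck to a wall is older than material flowing past it. Image in the liquid, include the spaces between spheres, and monitor pH because a drift can redissolve the drug.

Third, replace the two-point ratio at those sites with full spectra that include 2850–3100 cm⁻¹. Compare them with the melt, the salt and an average of about five differently oriented free-base crystals. Any new shoulder or shifted peak deserves investigation.

Finally, collect suspect material for powder diffraction, noting that a dried sample may no longer represent the chip's contents. Repeat on separate runs, since the form can vary.

The summary is justified only if the spheres show the melt's entire spectrum and no detectable order through to the outlet.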